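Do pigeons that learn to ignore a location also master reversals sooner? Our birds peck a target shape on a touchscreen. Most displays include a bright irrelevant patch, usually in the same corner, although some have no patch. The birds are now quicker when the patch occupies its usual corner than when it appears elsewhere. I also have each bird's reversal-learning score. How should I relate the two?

Most people would correlate the corner benefit directly with reversal scores, but distractible birds have more to gain. Using correct latencies, calculate benefit (elsewhere minus usual corner) and capture (elsewhere minus no patch) from separate "elsewhere" trials. Regress benefit and reversal scores each on capture, then correlate the residuals.

Extreme birds can also prop up reliability. Flag odd-versus-even benefit scores whose squared minimum covariance determinant distance exceeds 13.8, and report split-half reliability and correlations with and without them. Claim learning only if both checks hold. The evidence comes from humans, so see whether your pigeons show either problem.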